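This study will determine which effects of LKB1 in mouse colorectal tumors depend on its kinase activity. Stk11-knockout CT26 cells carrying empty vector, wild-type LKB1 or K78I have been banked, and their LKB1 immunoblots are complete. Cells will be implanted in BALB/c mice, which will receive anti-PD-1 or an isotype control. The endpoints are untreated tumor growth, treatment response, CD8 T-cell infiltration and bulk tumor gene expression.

Each endpoint arises from the activity an allele supplies and the amount that the process needs. K78I, commonly labeled kinase-dead, reportedly supplies about one tenth of normal. It can therefore look null for growth while restoring anti-PD-1 sensitivity and a largely wild-type expression program. Using it as the zero-activity reference would risk crediting catalytic functions to scaffolding.

We will accordingly add D194A before implantation, and all claims of kinase independence will rest on this inactive allele. K78I will serve as the partial-activity condition. Protein abundance will be matched to wild type.

Activity will be assessed by phospho-SIK and phospho-AMPK relative to empty vector. Standards will contain 100%, 20%, 10%, 5% and 0% wild-type lysate in knockout lysate. A negative result will count only if the 5% standard is distinguishable from zero.

Every endpoint will receive its own rescue fraction, defined as (mutant − empty vector)/(wild type − empty vector). Treatment response will be measured against each line's isotype arm. Expression will be analyzed on the log scale and limited to genes clearly altered by wild type. Because endpoints may saturate, fractions will not be presented as enzyme activity.

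Rescue confined to K78I will be interpreted as a low activity requirement. Absence of rescue with either mutant will suggest a higher requirement, and rescue with both will support independence from catalysis.

Any mutant that fails to rescue will undergo imaging and co-immunoprecipitation with STRAD and MO25 to look for structural damage. Where feasible, constitutively active SIK will be tested in knockout cells as supporting evidence.

We expect D194A to resemble the knockout transcriptionally, but its effect on immunotherapy response is less established and will be tested directly. If that line is unavailable, we will report K78I as hypomorphic, describe divergent endpoints as consistent with different thresholds, and state that scaffolding has not been excluded.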